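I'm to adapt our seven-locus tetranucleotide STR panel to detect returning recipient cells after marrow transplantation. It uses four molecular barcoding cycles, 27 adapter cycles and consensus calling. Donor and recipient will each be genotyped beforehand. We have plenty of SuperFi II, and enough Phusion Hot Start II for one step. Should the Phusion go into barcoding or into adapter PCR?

Shared alleles are the obvious worry, but the advance genotypes will let me pick informative loci.

What I'm really deciding is whether a short early step or a long late one matters more. Counting cycles is a poor guide. Late errors tend to be outvoted by other copies of the same molecule, while early ones can become the majority.

For me, that means slippage during barcoding. A donor allele shortened by one repeat could survive consensus and look like recipient DNA, or bury a real trace of it.

Both enzymes proofread and have binding domains, yet for unknown reasons SuperFi II barcoding can give about double the stutter on this kind of panel. Putting Phusion first roughly halves raw stutter, whereas putting it second removes only about a quarter. Consensus keeps the barcoding gap.

So Phusion goes into barcoding, at 0.1 U per 10 µL, with six-minute annealing near 59 °C. I'll then measure each locus's stutter on unmixed DNA, requiring three reads per family, before setting detection limits.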